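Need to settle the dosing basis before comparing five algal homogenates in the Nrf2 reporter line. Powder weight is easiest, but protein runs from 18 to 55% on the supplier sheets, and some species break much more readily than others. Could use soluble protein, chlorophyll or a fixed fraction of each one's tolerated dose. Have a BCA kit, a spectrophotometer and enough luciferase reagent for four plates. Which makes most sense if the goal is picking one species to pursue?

I'd dose by dry powder weight and run a dilution series for each species. Powder is what you'll buy or grow, so activity per milligram is the most useful basis for choosing one.

Soluble protein makes sense only if you're pursuing proteins or peptides. Many Nrf2 activators are small molecules, and algal pigments and reductants interfere with BCA. Chlorophyll varies too much with species and growth conditions. A fraction of the tolerated dose helps compare safety margins, but hides potency, and you'll get that margin from the curves anyway.

1. Wash each weighed powder twice in isotonic culture medium, pelleting gently and saving the washes. Dried microalgae can carry residues, possibly growth-medium salts, that make a good species look toxic.
2. Prepare all five at 10 mg/mL by starting weight, bead beating with cooling. Check breakage by microscopy and continue until supernatant protein levels off. BCA is adequate for this comparison within a species, and it stops tough cells losing by default.
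3. Find the tolerated range without using luciferase, testing roughly 10 to 1,000 µg/mL alongside unwashed homogenates. Use resazurin or another viability assay after rinsing the wells, with cell-free blanks, and keep doses giving at least 80% viability.
4. Use the first 96-well plate for all five species at five doses in triplicate. That leaves 21 wells for vehicle, blanks, a positive control such as 5 µM sulforaphane, and the saved washes, in case they removed soluble activators. Read at 16 to 24 hours.
5. Repeat on plates two and three, on different days with fresh homogenates and shuffled positions.
6. Use plate four to confirm the best two, ideally from a second powder lot.

Pigments absorb luciferase light, so wash the wells before lysis. In a few spare wells, add each top dose to sulforaphane-induced cells just before washing. A lower signal reveals interference from carryover.

Pick the species that reproducibly doubles the signal at the lowest powder concentration, well below toxicity. If two are close, take the one that's easier to break.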